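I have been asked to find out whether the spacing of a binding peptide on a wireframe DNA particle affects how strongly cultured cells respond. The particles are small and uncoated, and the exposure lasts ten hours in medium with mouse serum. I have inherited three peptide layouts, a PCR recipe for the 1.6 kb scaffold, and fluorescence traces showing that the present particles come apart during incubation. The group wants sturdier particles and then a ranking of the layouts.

The usual fix would be to load the scaffold with as much α-thio-dNTP as the polymerase allows, but that would undermine the spacing I am meant to test. PCR remains productive at 50%, whereas folding is poor there and already compromised at 35%. Misfolded particles would misplace the peptides and break down readily, so my ranking could simply reflect damage.

I want about 15–20%, where survival peaks. My default will be 160 µM normal plus 40 µM α-thio-dNTP for each base. I will amplify with a high-fidelity Taq blend, 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄. At roughly 0.3–0.8 pmol of gel-purified scaffold per 50 µL, I need to pool enough reactions for all three layouts.

Because this design is untested, I will also make 0, 10, 15 and 35% scaffolds. Each gets annealed at 20 nM with 200 nM of each staple in TAE with 12 mM MgCl₂. I will examine them by microscopy as well as by gel. More loose scaffold than in the unmodified sample means I lower the substitution, because piling on staples is unlikely to cure it.

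Next I will follow donor-only and donor–acceptor particles in the serum lot reserved for the cells, then digest them with DNase. Donor intensities with and without acceptor give E = 1 − I_DA/I_D, and the intact fraction is about (E − E_digested)/(E_initial − E_digested). Folding and survival will decide the share.

Even then, I expect to lose about half by ten hours, rather than three quarters. That expectation rests on one geometry and may not carry over to peptide-bearing staples, and FRET sees only the dyes' surroundings. I will check each layout separately, and attribute differences in cell response to spacing only if the layouts fold and survive similarly.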